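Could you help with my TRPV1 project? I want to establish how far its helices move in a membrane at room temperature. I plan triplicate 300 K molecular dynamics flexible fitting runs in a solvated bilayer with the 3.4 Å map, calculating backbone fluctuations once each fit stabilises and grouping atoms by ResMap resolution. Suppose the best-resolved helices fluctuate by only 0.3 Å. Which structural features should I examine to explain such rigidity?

Fluctuations during flexible fitting reflect both the molecular force field and an added potential that pulls atoms into the density. Sharp, well-resolved density creates steep wells, so those helices are held most tightly. Even a normally mobile helix could show 0.3 Å fluctuations, and grouping by ResMap resolution would produce a convincing trend because the same map supplies both the grouping and the restraint.

This effect is large enough to dominate. Unrestrained transmembrane backbones typically fluctuate by roughly 0.5 to 1 Å or more. Since variance scales inversely with stiffness, reducing that to 0.3 Å means the map could be supplying most of the confinement. Triplicates would reproduce the same bias. Moreover, the map describes selected, averaged, vitrified particles, so setting the thermostat to 300 K does not recover room-temperature motion.

No structural feature should therefore be invoked to explain the 0.3 Å value. Instead, use the fitted model to start unrestrained bilayer simulations, releasing the map and secondary-structure restraints gradually, then running replicates for at least hundreds of nanoseconds. Fluctuations will probably rise, although slow gating motions may remain unsampled. Helix packing, hydrogen bonds and lipid contacts merit examination only where rigidity persists without the map.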